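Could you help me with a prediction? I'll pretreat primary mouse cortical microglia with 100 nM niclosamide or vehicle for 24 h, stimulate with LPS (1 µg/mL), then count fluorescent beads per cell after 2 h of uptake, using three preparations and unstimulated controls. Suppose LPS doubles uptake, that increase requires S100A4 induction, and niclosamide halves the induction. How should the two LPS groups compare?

I'll set uptake in unstimulated, vehicle-treated cells at 1. LPS takes that to 2, so the part that depends on S100A4 induction is the extra 1. Halving the induction should act on that increment, leaving basal uptake in place. If uptake follows induction roughly in proportion, I get 1 plus 0.5, or 1.5.

I wonder whether niclosamide could lower the count simply by harming the cells. It uncouples mitochondria, and engulfing beads takes energy. However, marked toxicity is mostly a concern as concentrations approach the micromolar range, and 100 nM is a low dose, with still less free drug if the medium contains serum. The readout is also beads per cell, so losing a few cells would not itself reduce it. To mimic the predicted effect, about a quarter of the counted cells would have to stop engulfing, or all of them slow by a quarter. That seems unlikely here, and such general impairment should show in the unstimulated niclosamide wells.

I also have to consider that requiring S100A4 doesn't mean responding linearly to it. If half the induction nearly saturates uptake, the reduction will be small, whereas a steep threshold could bring uptake close to baseline. Nothing given favours either extreme, so I'll keep proportionality as the working estimate and treat the size as less certain than the direction.

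I therefore expect the niclosamide plus LPS group to take up fewer beads per cell than the vehicle plus LPS group, while remaining above unstimulated cells. My rough prediction is 1.5 times baseline against 2 times, which is about 25% less total uptake, or half of the LPS-induced increase.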